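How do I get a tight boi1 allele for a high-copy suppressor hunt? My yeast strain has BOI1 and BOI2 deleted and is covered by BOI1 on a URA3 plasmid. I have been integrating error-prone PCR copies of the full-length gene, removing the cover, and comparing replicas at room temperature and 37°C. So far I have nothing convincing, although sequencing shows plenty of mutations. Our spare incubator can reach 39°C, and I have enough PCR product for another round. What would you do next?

Set that incubator to 35°C, and move the library onto a centromeric plasmid.

Temperature matters because full-length boi1 mutants can fail at 35°C while growing quite well at 37°C. Your comparison would throw those away, and 39°C cannot be assumed to find them. The suspected reason is that PI(4,5)P2 rises at 37°C and props up a weakened PH domain, though that is not proven. The vector matters because these alleles have been recovered by plasmid shuffling and not by integration, perhaps because plasmids give slightly more expression.

1. Transform your covered strain with mutagenized BOI1 on a centromeric plasmid bearing a different marker. Remove the URA3 plasmid on 5-FOA at 26°C.
2. Put a thermometer on the shelves you will actually use. Replicate at 26°C, 35°C and 37°C, plus 33°C if you have room, and score after two days. Plan on ten to twenty thousand colonies for a handful of alleles.
3. Keep everything that grows at 26°C and fails on any warmer plate. Let 35°C decide, and do not reject a clone for growing at 37°C.
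4. Spot serial dilutions next to the parent at every temperature to establish where each mutant really stops.
5. Confirm rescue by wild-type BOI1, sequence, and rebuild each mutation in the same vector. Hits tend to recur at two aromatic PH residues, and randomizing those codons may add some variety.
6. Repeat the profile if you alter the construct. A substitution that permits growth at 37°C in the full protein may not do so in the isolated domain.
7. Select suppressors at the verified temperature, normally 35°C. Always include empty vector, since upward drift can imitate suppression. High-copy CDC42 or CDC24 is a candidate positive control, whereas MSS4 and RHO3 rescue only partly and depending on the allele.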